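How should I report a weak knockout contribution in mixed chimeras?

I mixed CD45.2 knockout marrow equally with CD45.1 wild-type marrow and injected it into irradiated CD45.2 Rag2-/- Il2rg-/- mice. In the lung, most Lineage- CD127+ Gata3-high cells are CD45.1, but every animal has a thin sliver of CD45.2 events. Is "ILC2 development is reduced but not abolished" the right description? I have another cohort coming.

Best answer: You can't say "not abolished" yet, because your CD45.2 gate contains host as well as knockout cells. These recipients can keep some immature Lineage- CD127+ lung cells, including Gata3-high ones, which could supply that whole sliver in every mouse. Reports differ between labs, and the evidence comes from unirradiated animals, so test your own without assuming irradiation clears them.

Above all, give the next cohort an irradiated, untransplanted group and stain for ST2 and CD25, which the residual cells lack. Within Lineage- CD127+ Gata3-high RORγt- events, count only those positive for both. Untransplanted mice should have virtually none. CD45.2 counts clearly above that level support knockout-derived ILC2s. If the sliver lacks these markers, it stays inconclusive until you sort and genotype it.

To size the defect, confirm CD45.2 B or T cell engraftment and run wild-type CD45.2 plus wild-type CD45.1 chimeras with identical conditioning and timing. Divide CD45.2 by CD45.1 counts in each mouse's mature gate, then compare groups, since even normal marrows can compete unevenly.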